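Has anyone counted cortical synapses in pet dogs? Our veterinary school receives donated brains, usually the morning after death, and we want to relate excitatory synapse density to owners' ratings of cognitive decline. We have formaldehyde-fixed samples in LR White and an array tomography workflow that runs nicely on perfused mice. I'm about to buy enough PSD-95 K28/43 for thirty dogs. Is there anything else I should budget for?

Best answer: Hold the bulk order and buy small amounts of K28/77, K28/74 and K28/37 first. Your tissue now has a postmortem delay. In human autopsy cortex embedded this way, K28/43 can show next to nothing specific, while those three siblings keep working. That observation is only qualitative and may not carry over to dogs, so let your own blocks decide.

Compare all four at several dilutions on 70 nm serial sections from a handful of dogs, including your longest delays. Run mouse alongside to confirm that the staining itself worked. Counterstain for synapsin and with an independent PSD-95 antibody, and mask the lipofuscin that old brains accumulate. Believable puncta usually appear in at least two successive slices, next to synapsin and outside nuclei.

For each clone, calculate reference synapses detected per volume and reference synapses detected over total puncta. Buy the one that performs well on both, and keep another for confirming any decline. Otherwise, a poorly staining brain could pass for a badly degenerated one.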